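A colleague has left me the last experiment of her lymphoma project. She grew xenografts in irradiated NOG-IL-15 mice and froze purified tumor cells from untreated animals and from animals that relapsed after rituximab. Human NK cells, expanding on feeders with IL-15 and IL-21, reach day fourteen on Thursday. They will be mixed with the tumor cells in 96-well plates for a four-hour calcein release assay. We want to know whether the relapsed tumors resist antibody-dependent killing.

Seeing these effectors and this mouse strain together makes me check where the cells end up. When freshly expanded NK cells are injected into irradiated IL-15 transgenic mice, their activation can bring rapid weight loss and a rise in IFN-γ. For that use, I would give them two to four days without cytokines and pilot each donor, since that precaution has only modest support.

Here the mice merely supplied the targets. The NK cells go into wells, so there is no recipient to become ill. I'll keep the normal feeds and harvest on Thursday.

First I'll thaw the tumor cells, let them recover, and check viability and CD20, since antigen loss could explain resistance. I'll load them with calcein-AM, wash them and dispense ten thousand per well.

Next I'll wash and count the NK cells, confirm CD16 expression, and add them at effector-to-target ratios of 1:1, 3:1 and 10:1. All tumors will face the same batch. Each ratio gets rituximab or an isotype control at 10 µg/mL, in triplicate, in medium with heat-inactivated serum. Each tumor also needs wells with antibody but no effectors, medium alone for spontaneous release, and detergent for maximum release.

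After four hours at 37 °C, I'll spin the plates and read the fluorescence of the supernatants. Percent specific lysis is 100 × (sample − spontaneous) / (maximum − spontaneous). If thawed targets leak heavily on their own, I'll repeat with healthier ones.

Expanded NK cells can kill without antibody, so I'll subtract isotype lysis from rituximab lysis, using ratios at which killing hasn't plateaued. Then I'll compare that increment between relapsed and untreated tumors, treating each source mouse as one replicate. A consistently smaller increment would point to resistance, which I would confirm with a second NK donor.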